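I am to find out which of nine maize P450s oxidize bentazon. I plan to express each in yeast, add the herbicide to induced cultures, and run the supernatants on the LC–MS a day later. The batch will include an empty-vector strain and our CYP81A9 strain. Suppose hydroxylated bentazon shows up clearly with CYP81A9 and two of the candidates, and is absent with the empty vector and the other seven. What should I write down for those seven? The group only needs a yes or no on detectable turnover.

The usual reading is that a blank supernatant means no turnover, and its weakness is that cultures can hide an active enzyme. Yeast carrying maize CYP81A9 can leave no detectable nicosulfuron product in the medium even though their microsomes hydroxylate it. If I were screening nicosulfuron, I would begin with microsomes and NADPH. If my only positive control were on some other herbicide, I would retest the blanks in that second format.

Here, though, the control is on bentazon itself. A known enzyme gives clear product in the same batch, under the same feeding conditions, and the empty vector gives none. That validates whole-cell feeding for this substrate, so I have no reason to make seven membrane preparations. I would need them for specific activities, but nobody has asked for rates.

I will keep the screen as planned. If it comes out this way, I will list two candidates as oxidizing bentazon and record the other seven as below the detection limit of the whole-cell assay.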